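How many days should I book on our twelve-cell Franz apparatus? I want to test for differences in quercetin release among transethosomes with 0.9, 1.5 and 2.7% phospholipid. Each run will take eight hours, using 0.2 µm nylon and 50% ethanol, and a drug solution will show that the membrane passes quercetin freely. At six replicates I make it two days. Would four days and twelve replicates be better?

Before counting replicates, consider that all of them would rely on the same solid staying out of the result. Large surfaces pick up material through accumulated weak binding, and they do it reproducibly, so repetition won't reveal it. In nuclear import assays, protein clinging to the remains of the cytoplasm makes uptake look weak however many cells are imaged.

Your equivalent of those remains is the nylon, which probably catches vesicles. It can slow a 2.7% formulation about threefold relative to PTFE while matching PTFE for solution and for 0.9%. Twelve replicates could give you a highly significant ranking in the wrong order.

Book four days, but spend the extra two on a second membrane. Neither rapid passage of the solution nor its margin over the vesicles clears nylon. Four donors on both nylon and 0.2 µm PTFE, with six replicates, make 48 runs of a cell, which you should spread evenly across the days. Allow an hour for presoaking, and time afterwards to cut up each membrane, sonicate it in ethanol for 15 minutes and assay it. Calculate each donor's rate ratio between membranes, with a confidence interval. If the ratio shifts with lipid content, at least one membrane is interfering, and you should set aside the one that couples slower release with longer lag and higher retention.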